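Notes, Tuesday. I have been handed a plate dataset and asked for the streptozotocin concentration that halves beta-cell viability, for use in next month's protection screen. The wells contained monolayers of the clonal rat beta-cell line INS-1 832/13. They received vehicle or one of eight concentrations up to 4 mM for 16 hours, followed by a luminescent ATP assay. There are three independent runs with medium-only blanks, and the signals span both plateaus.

My first question is whether a whole-well signal can be credited to beta cells. With intact mouse islets it could not. Streptozotocin is selective there only over a narrow range, and an overnight dose around 1.5 mM can take the non-beta cells with it. I would then need separate survival estimates for each population.

These wells, though, hold a clonal beta-cell line. There is no non-beta population to be killed or to contribute ATP, so any loss belongs to the cells I was asked about. Staining for cell type would add nothing, and the ordinary analysis applies.

I will subtract the blank and calculate viability as 100 × treated signal / mean vehicle signal on each plate. Then I will fit a four-parameter logistic curve against log concentration for each run and read off where it crosses 50%. I will report the geometric mean and range of the three estimates, labelled as ATP-based viability at 16 hours in this line. That concentration can go forward to the screen.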